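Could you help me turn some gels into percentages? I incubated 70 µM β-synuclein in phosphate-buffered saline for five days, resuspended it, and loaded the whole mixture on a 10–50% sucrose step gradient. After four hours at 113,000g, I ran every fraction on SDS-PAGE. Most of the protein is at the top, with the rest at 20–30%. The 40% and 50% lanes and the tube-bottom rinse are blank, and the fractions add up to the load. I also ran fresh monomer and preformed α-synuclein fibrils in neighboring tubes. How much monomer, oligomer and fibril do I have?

A profile like yours forms because larger assemblies generally sediment faster. In four hours, monomer barely leaves the top, light oligomers move into the middle steps, and fibrils travel to the bottom.

The reading becomes uncertain when there is protein at the bottom, since dense synuclein oligomers can arrive in the same 50% layer as fibrils. One then has to pellet the fibrils in plain buffer at 100,000g for 30 minutes, quantify them, and run the supernatant on the gradient. Your dense layers and bottom rinse are blank, however, and your load is accounted for. There is no ambiguous material to divide, so the gradient you have is adequate.

Here is how I would finish.

1. Confirm that the fibril control reached the dense layers or pellet. This shows that the run would have carried any fibrils in your sample there.
2. Mark the monomer zone using the fresh protein. It will typically cover 10% sucrose and the sample layer above it.
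3. Measure each band within the linear range of the stain, and subtract the background.
4. Convert each signal to an amount for the whole fraction. Multiply by the fraction volume divided by the volume loaded on the gel, allowing for any dilution.
5. Add the amounts in the monomer zone to get M, and those in the deeper fractions to get O. Record M + O relative to the input as your recovery.
6. Calculate monomer % = 100 × M/(M + O) and oligomer % = 100 × O/(M + O).
7. Report fibrils as not detected, giving the detection limit of your stain.

Describe these as classes defined by sedimentation, because very small oligomers, or ones that fall apart during the run, may be counted with the monomer. This sample needs no further centrifugation.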